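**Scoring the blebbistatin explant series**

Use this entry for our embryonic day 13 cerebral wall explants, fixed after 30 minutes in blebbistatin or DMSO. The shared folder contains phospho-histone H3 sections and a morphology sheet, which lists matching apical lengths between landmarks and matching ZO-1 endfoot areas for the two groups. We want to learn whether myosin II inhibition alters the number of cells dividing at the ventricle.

1. **Use ordinary density for this series.** Rescaling is needed when a drug expands or shrinks the apical surface. Nocodazole can lengthen it by about a quarter, diluting mitoses by about a fifth. Our sheet shows matching lengths and endfoot areas, so no factor applies.
2. **Blind the files and select matched regions.** Both scorer expectations and cortical position can affect counts.
3. **Follow the apical edge with a segmented line.** Blebbistatin can prevent curling, so straight lines would measure the groups unequally.
4. **Count positive cells at that edge.** Deeper mitoses belong in a separate tally because they are not apical divisions.
5. **Calculate 100 × count / length in μm for each explant.** Pool its sections, since they are not independent replicates.
6. **Report the group difference with a confidence interval.** Describe it as mitotic abundance, because fixed counts cannot separate arrival from exit.
7. **Fill in a new morphology sheet for each new protocol.** Other labs report varying shape responses, so confirm that lengths still match before reusing these steps.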